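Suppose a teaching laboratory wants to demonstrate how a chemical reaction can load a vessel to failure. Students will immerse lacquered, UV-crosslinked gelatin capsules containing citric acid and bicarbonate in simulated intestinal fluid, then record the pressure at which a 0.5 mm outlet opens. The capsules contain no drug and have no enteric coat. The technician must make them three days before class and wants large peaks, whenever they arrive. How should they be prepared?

Moisture control should be applied to the air around the capsules. Weigh out citric acid monohydrate as supplied, fill and close the shells at 15–19% relative humidity, and seal them into foil pouches in that same atmosphere. Keep the pouches at room temperature. Omit desiccant, as it turns gelatin brittle. Three days later, the capsules take longer to burst but reach about the same pressure as fresh ones.

Experience with effervescent tablets suggests drying the acid too. In a capsule of this kind, however, dried acid builds pressure more slowly, and the outlet gives way at less than half the pressure it would otherwise reach. The favored explanation is that the outlet softens during its extra time in liquid. That remains an inference, and gradual stretching under load would also fit.

Drying the acid is warranted when timing must stay constant through storage. High pressure then requires Tecoflex polyurethane beside the powder, an enteric covering, and 30 minutes in simulated gastric fluid beforehand. This class has no timing requirement, so the technician should use undried acid and dry air.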